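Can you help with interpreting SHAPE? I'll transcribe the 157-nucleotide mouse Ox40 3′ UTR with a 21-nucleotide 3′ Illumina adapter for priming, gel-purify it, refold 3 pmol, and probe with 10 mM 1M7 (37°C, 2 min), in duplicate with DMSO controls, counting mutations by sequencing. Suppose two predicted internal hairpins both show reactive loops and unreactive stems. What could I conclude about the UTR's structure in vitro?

SHAPE was established largely on well-folded RNAs such as tRNAs and ribosomal RNAs. The chemistry reports local backbone flexibility and works equally well on a UTR, but turning it into a structure assumes that one fold dominates. UTRs can be more heterogeneous, so your profile could be an average. However, if either hairpin were open in a large share of molecules, its stem should gain reactivity. Quiet stems on both sides of reactive loops, in the predicted positions, argue that these local folds predominate. SHAPE doesn't identify pairing partners, but a different fold would have to reproduce both patterns by coincidence.

The other thing to consider is the adapter, which is present during folding and could pair with the UTR. The DMSO control wouldn't reveal that. To mislead you about these hairpins, though, those 21 nucleotides would have to create both, for example by sequestering a segment that otherwise outcompetes them. Chance complementarity is usually short and competes poorly with local stems, and an adapter invading a hairpin would tend to spoil the predicted pattern. Some effect near the 3′ end is possible, but it is an unlikely explanation for two internal hairpins. Comparing predicted folds with and without the adapter is a quick check if you also want to interpret that end.

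You could reasonably conclude that the data support both predicted hairpins as the predominant local structures of the refolded UTR at 37°C in your buffer. Report a SHAPE-supported secondary structure, using the background-subtracted reactivities as folding restraints and stating the construct and ionic conditions. That conclusion covers the two stem-loops, while leaving minor conformations and any tertiary contacts between them unresolved.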